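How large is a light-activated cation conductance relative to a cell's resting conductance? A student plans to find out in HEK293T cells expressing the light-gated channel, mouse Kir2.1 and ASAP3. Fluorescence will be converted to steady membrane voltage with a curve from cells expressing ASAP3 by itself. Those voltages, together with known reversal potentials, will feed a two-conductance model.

The calibration cells lack the Kir2.1 that the experimental cells overexpress. To see why that matters, follow the signal into the model.

At steady state, opposing currents balance, so the chord conductances obey

g_cation/g_K = (V − E_K)/(E_cation − V).

Voltage comes from normalized fluorescence, which can be described by

F = B + A/[1 + exp((V − Vh)/k)],

where B is the baseline, A the response size, Vh the midpoint and k a signed slope factor. Inverting gives

V = Vh + k ln[A/(F − B) − 1].

This works only if calibration and experimental cells share those parameters. Mouse Kir2.1 roughly halves the ASAP3 response and makes Vh more positive, so the inferred voltage and conductance ratio are wrong. Losses differ widely between cells, which rules out a single correction factor. The student therefore needs a sensor whose curve survives co-expression.

1. Choose rEstus2s-A79W, using 0.5 µg each of sensor and Kir2.1 DNA per 35-mm dish. Its slightly slower kinetics matter little at steady state.
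2. Prepare matching cells with filler plasmid replacing Kir2.1.
3. Clamp several of each from −120 to +80 mV, confirming Kir2.1 current and including strong expressers. Compare A, Vh and scatter.
4. If they disagree, test nonconducting Kir2.1-V302M. Persistent distortion means changing the sensor or channel and comparing again. If distortion disappears, check the clamp and the mutant's expression.

Is success guaranteed? Not for this whole design. A79W virtually eliminates mouse Kir2.1 interference with rEstus2s in these cells at this dose. That protection is not established for other doses, cell types or Kir2.1 species, and it says nothing about the added light-gated channel. Keep that channel in both calibration groups, and make sure the imaging light does not open it unintentionally.

Once the groups agree, fit the new sensor's curve, invert it, and use those voltages to calculate the conductance ratio.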